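Dear colleague,

Some blood analysers are built to classify white cells by staining the enzyme myeloperoxidase. Isolating neutrophils makes them release some of it, however, so the machine mistakes the paler ones for monocytes and reports too few neutrophils.

Fluorescent reporter viruses are meant to reveal infected cells. Yet when infection fuses and kills those cells, their glow fades, and the most advanced infections are scored as uninfected. In both cases, the disturbance removes the identifying signal.

Now to your proposal.

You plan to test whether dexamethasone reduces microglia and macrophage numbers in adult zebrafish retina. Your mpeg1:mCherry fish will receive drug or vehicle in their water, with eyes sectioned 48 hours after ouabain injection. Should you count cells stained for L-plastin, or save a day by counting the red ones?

Your lesion is the disturbance, and mCherry is the signal at risk. Both groups will be undercounted, possibly unequally, so you could hide a drug effect or invent one. Unlike those neutrophils, your cells may never have had the signal, since newcomers might be slow to express it.

Choose L-plastin. The reporter labels essentially all leukocytes in uninjured retina but misses many apparent macrophages at this stage. Count every intact nucleus within L-plastin-positive cytoplasm, regardless of mCherry. In both groups, check that Mpx-positive neutrophils are rare and that H&E shows mainly macrophages. If neutrophils are common, subtract their density.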